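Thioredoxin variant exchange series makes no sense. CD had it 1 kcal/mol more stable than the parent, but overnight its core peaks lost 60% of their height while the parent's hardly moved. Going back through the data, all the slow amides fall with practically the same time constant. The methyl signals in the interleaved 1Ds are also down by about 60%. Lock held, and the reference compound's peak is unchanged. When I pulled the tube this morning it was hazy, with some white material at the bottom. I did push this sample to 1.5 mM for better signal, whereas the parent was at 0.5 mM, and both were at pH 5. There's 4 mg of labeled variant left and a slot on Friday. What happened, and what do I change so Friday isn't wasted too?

Your variant precipitated. Methyl protons don't exchange, so their 60% loss means protein left solution, taking all the amide signals down together. The likeliest cause is the threefold higher concentration at pH 5, close to thioredoxin's pI. The mutation may also reduce solubility, which is compatible with a more stable fold.

First, divide each amide height by the methyl intensity at the matching time. I'd expect nearly flat curves, like the parent's.

For Friday, use 0.3 to 0.5 mM in the parent's buffer. At about 12 kDa, 0.5 mM takes 1.8 mg in a 300 µL Shigemi tube, leaving enough for a second attempt. A standard 500 µL sample takes 3 mg.

Beforehand, hold small aliquots at 0.3 and 0.5 mM overnight at the run temperature, using unlabeled variant if available. Copy the real preparation, including D2O and any lyophilization, then spin and measure the supernatant A280. Test pH 6 alongside as a fallback. If you need that, rerun the parent there too, since exchange will be about tenfold faster. If you're studying the reduced form, include fresh DTT to prevent disulfide-linked aggregates.

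On the day, spin before loading, keep the interleaved 1Ds and check the methyls over the first hour. Since the parent's core barely exchanged overnight, keep both samples at temperature and book short HSQCs over the following days to weeks to compare those rates.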